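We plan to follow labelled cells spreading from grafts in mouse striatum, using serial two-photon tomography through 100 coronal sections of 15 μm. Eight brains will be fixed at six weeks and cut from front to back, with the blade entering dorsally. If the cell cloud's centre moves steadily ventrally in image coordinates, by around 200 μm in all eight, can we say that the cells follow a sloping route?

All eight results would come from one procedure, repeated in one direction. Agreement among replicates rules out chance, but it preserves any error that the procedure adds each time, and when that error is added at every step it draws a convincing trend.

In your design, distance along the brain is also the number of cuts made, and the dorsoventral axis is also the blade's path. Tomography planes can slide progressively by a few hundred microns while neighbours remain closely matched, probably because of the blade's push. A slide of 200 μm over your 1,500 μm would turn a level route into one sloping by nearly 8°. It could equally conceal a real slope running the other way. You couldn't draw your conclusion from those coordinates, even with eight matching brains.

Give each block its own record of movement by embedding 90 μm fluorescent agarose beads around the brain, a few hundred per plane. Being spherical, each has the same lateral centre in all the sections that pass through it. Fit and match the centres, then find the set of plane offsets that best explains their displacements, weighting by centre uncertainty and fixing the first plane at zero. Compare the trend with the blade direction, and reserve some beads to test the correction, after which they should show no common lean. The slope to report for each graft is arctan[(Δy − Δd)/Δz], where Δy is the cloud's ventral shift, Δd the bead-derived shift, and Δz the depth spanned.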